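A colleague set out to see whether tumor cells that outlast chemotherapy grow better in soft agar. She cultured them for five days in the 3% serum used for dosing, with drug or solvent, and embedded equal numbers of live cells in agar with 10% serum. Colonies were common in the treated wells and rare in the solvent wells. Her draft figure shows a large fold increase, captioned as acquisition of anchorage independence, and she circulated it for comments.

The caption goes beyond what her control can support. Her solvent wells show how the line performs after five days of low serum, which may be far below its normal ability. Supplying 10% serum at embedding does not necessarily undo that history. Support for this effect is limited and its mechanism is unknown, so she should look for it directly.

She should keep her present pair and add drug and solvent cultures held in 10% serum from seeding. If material is short, the 10% solvent culture is the essential addition. It cannot replace the 3% control, since changing both serum and drug could mask a real treatment effect. All groups need the same harvest and viable plating number.

The figure should show colonies per viable cell plated, with solvent subtracted from drug at each serum level. Her nearly zero denominator makes the fold increase unreliable. If survivors surpass only the 3% control, the drug may have preserved or restored normal growth, and the caption must name that condition. Increases at both levels would justify a wider claim.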